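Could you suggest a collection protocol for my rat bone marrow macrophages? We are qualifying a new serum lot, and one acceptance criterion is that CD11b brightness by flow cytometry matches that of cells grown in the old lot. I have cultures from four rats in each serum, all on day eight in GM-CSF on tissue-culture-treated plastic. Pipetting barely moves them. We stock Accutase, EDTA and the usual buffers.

Most people would try Accutase at 37°C until everything floats. That lowers CD11b staining on mouse GM-CSF macrophages, and your two serum groups might lose different amounts. Instead, rinse with calcium- and magnesium-free PBS and allow just ten minutes in Accutase at room temperature. Collect into cold medium with 10% serum, gently scrape whatever remains, and pool.

Rat cells need their own validation, so scrape parallel dishes after 15 minutes in EDTA on ice. If live Accutase-treated cells are dimmer beyond replicate variation, digest more briefly or use EDTA.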